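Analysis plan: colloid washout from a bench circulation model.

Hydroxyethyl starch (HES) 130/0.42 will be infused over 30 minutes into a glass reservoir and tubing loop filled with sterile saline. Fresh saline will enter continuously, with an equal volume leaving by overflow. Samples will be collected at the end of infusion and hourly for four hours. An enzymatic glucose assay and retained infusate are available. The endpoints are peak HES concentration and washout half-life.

Calibration against infusate requires that sampled HES have the same fraction of substituted glucose units as the standard, because the enzyme detects only unsubstituted glucose. In an animal, cleavage and selective clearance can raise that fraction substantially before a 30-minute infusion ends. A total-glucose assay is then needed from the first sample onward.

This loop contains only saline and starch. It has no amylase to cleave the polymer, and overflow removes all molecules alike. The sampled HES will therefore match the infusate, and the ordinary enzymatic assay will be used.

Standards will be prepared by diluting retained infusate in saline. Standards, samples, and a saline blank will undergo identical acid hydrolysis, neutralization, and glucose measurement. Concentrations will be read from the blank-corrected standard curve and multiplied by any sample dilution factor.

The end-of-infusion value will be reported as the peak. The natural logarithm of concentration will be regressed on time after infusion, and half-life calculated as ln(2)/k, where −k is the slope. No second assay or correction is required.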